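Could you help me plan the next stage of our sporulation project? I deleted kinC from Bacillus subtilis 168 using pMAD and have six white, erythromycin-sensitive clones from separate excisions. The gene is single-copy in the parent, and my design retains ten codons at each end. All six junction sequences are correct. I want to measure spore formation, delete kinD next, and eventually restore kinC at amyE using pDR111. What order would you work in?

Clones like yours arise when the plasmid enters through one homology arm, leaves through the other and is lost. That produces the junction, the white color and the sensitivity. However, a clone that acquired kinC elsewhere along the way could give exactly the same results, even with your single-copy parent. If expressed, that copy could pull sporulation toward wild type. I would therefore work in this order.

1. Colony-purify the candidates and regard their frozen stocks as provisional.
2. Confirm the native deletion with primers outside the arms, and confirm plasmid loss with backbone primers.
3. Test for kinC anywhere in the genome, which is the main gap in your evidence. Place both primers wholly within the deleted sequence. Avoid the arms, your retained codons and regions shared with other kinase genes.
4. In that run, include parental DNA, which must amplify, and a no-template control, which must not. Amplify an unrelated locus from each candidate preparation so that poor DNA cannot pass as a deletion.
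5. Accept clones that lack the internal product when the controls work. If a band appears, consider a displaced copy, mixed culture or contamination. Restreak, prepare fresh DNA and discard the clone if the band persists.
6. Measure spore formation in several accepted clones. Then delete kinD, repeat the checks for it, and reconfirm both deletions in the double mutant before restoring kinC.
7. After complementation, check insert size, backbone absence and the neighboring ldh locus by PCR. Integration of pDR111 can delete about 250 base pairs there. The internal kinC product will now be expected.

Displaced copies rest on a brief observation that gives no frequency, mechanism or proof of expression, so I would not assume your clones are affected. The internal PCR rules out only its own amplified segment. You can omit it if you already have adequately deep genome sequencing with no reads from the deleted region.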